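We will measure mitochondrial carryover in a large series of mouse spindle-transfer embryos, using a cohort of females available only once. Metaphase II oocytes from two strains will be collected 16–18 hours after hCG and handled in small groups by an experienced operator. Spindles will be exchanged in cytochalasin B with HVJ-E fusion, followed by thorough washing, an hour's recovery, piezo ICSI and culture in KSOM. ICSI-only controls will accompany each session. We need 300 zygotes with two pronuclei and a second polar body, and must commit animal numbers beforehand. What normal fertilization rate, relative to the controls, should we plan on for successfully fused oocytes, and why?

Mouse spindle transfer done well can give fertilization close to that of ICSI controls. To plan on that, I need the reconstructed oocytes to survive injection, be free of cytochalasin and still be arrested in metaphase II when the sperm arrives. An experienced operator and piezo injection address survival, thorough washing and recovery should permit polar body extrusion, and fusion failures are already outside my denominator.

Continued arrest is less secure. Ovulation occurs around 12 hours after hCG, so these oocytes are four to six hours old at collection, and older still after transfer and recovery. As they age, the MPF and MAP kinase activities maintaining arrest decline, and they become much easier to activate. Spindle aspiration, temperature changes or calcium entry during HVJ-E fusion could then start anaphase in eggs that would have tolerated the procedure earlier, although laboratories report mixed results on whether spindle transfer causes such activation.

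If that happens while cytochalasin is still acting, the egg may retain both maternal chromatid sets and show three pronuclei without a second polar body after ICSI. If it happens later, the polar body may emerge, but the sperm enters cytoplasm already leaving metaphase, and its pronucleus may form late or abnormally. Some of these eggs would still score as normal, but others would be lost. Small groups shorten handling without reversing age. The controls share the age but escape the manipulation, so they could look healthy while reconstructed yield falls.

At 16–18 hours, premature activation poses a substantial risk of missing 300 zygotes, and its strain dependence prevents me from giving a reliable discount. I would move collection to 13–14 hours, staggering hCG so that later sessions stay equally young, and confirm the yield with a small run in ordinary females of both strains before committing the cohort. With that timing I expect near-control fertilization and would provisionally budget 85% of the control rate, a margin that is my own judgment. If controls gave 80%, that would mean about 440 fused oocytes.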